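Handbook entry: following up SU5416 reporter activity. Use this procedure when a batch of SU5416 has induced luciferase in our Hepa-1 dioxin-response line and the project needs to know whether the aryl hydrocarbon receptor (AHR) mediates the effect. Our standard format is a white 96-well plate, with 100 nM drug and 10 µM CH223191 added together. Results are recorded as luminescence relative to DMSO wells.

1. Anticipate nearly full induction in co-treated wells. CH223191 is a poor blocker of this particular agonist, even with a hundred times as much present.
2. Establish timing and dose response first, starting at four hours. The signal can disappear by 24 hours, and 100 nM may saturate the receptor.
3. Test graded antagonist doses on SU5416 and on 1 nM TCDD. Sensitivity must be established per agonist, and suppression of TCDD shows that the assay works.
4. Repeat the SU5416 curve in 10 µM antagonist, including doses under the EC50. This helps separate simple outcompeting from ligand selectivity.
5. Record (combination − antagonist alone) / (agonist alone − vehicle) with its confidence interval, because small reductions are easily missed.
6. When blockade is weak, assign the mechanism using AHR-deficient versus wild-type cells, then ARNT-deficient cells. SU5416 requires both proteins, so surviving the antagonist does not show independence.
7. Verify step 1 for your own conditions. It rests on scant evidence from short hepatoma assays, and experience elsewhere is mixed.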